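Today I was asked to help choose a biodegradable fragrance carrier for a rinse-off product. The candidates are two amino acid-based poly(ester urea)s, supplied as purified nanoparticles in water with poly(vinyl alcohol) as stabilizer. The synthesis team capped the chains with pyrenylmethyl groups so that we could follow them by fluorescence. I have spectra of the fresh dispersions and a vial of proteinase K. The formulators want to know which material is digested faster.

My instinct is to watch I_III/I_I fall as the dye meets water, but holding an oily cargo does not prove that a particle gives pyrene nonpolar surroundings. Similarly labelled poly(ester amide) particles start around 0.61, which is already water-like, and rise to about 0.67–0.69 on hydrolysis. They can also peak and partly retreat. Evidence is thin even for that family, so I must establish how my materials behave.

First, I will measure intact particles at about 6.5 µg/mL in water. I will excite at 339 nm and scan 350–450 nm finely, using bandwidths of 2.5 nm for excitation and 5 nm for emission. My ratio is R = I(387 nm)/I(376 nm), adjusted if the maxima move.

Second, I will hydrolyse some of each in 2 mM NaOH for 24 hours at 37 °C. This gives me the direction and range, provided that mass spectrometry confirms cleavage.

Third, I will run replicates with 167 µg/mL proteinase K beside enzyme-free controls. I must check that adding enzyme or base causes no instant jump, and take all readings at 37 °C.

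Fourth, I will collect spectra every few minutes, then at regular intervals until R settles. An overnight reading alone could make a fast sample past its maximum resemble a slow one still climbing.

Fifth, I will plot ΔR = R(t) − R(0). If my polymers behave like their relatives, digestion should add about 0.03–0.08 while the controls stay put. Three replicate standard deviations seems a sensible cutoff, though it is unvalidated. If both curves peak, the earlier one wins. I will not translate R into a percentage digested or call the later dip recovery.

Finally, I will track light scattering count rates with the detector settings fixed, because substantial material can remain at the fluorescence maximum. I will distrust late particle sizes and confirm enzymatic cleavage by mass spectrometry too.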